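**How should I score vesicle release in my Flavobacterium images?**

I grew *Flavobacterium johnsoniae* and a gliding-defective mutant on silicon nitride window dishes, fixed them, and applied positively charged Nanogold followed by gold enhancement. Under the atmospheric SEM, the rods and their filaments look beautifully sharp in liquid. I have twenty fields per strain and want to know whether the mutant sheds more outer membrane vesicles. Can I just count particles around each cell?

**Best answer:** Stain the membranes before you count. Enhanced Nanogold outlines rods and filaments but leaves released vesicles faint, probably because such small objects collect too little metal. Your strains could look alike despite a real difference.

After enhancement, use a modified NCMIR counterstain in a fume hood, washing between reagents: osmium tetroxide with ferricyanide for 20 minutes, thiocarbohydrazide for 20, osmium again for 30, uranyl acetate overnight at 4 °C, and lead citrate for 2 minutes. The fraction still missed is unknown, so confirm that purified vesicles show up before believing low counts.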